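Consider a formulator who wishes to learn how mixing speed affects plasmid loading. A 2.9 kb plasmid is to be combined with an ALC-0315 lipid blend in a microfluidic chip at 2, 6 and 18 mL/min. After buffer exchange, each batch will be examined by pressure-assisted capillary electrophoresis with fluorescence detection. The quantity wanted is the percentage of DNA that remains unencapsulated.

Polarity determines whether this DNA is visible. In bare silica at +10 kV and 0.6 psi, free plasmid lies beneath the main particle peak. With electroosmotic flow suppressed by a dynamic neutral coating, −10 kV and 0.6 psi bring it out first. Neither observation yet extends beyond qualitative traces of one plasmid.

Fill a 50 µm capillary (40 cm total, 30 cm effective) with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Add 10% v/v of 1:100 dye to samples. The early peak should match plasmid alone and grow after either spiking or propanol treatment (10–50% v/v, 10 minutes at room temperature), although this does not rule out accompanying DNA–lipid complexes.

Batches with similar total DNA can give different signal areas, so area fractions cannot rank them. Test plasmid, intact particles and two known additions in both modes. If a separate peak increases as predicted, compare speeds using 100 × free/total DNA, estimated from intact and fully disrupted aliquots against matrix-matched standards. Otherwise, change the voltage-to-pressure ratio and retest.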